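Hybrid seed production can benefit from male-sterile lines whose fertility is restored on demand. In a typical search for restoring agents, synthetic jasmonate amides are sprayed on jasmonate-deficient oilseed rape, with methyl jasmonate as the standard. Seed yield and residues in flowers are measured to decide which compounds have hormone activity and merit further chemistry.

Labeling every seedless treatment inactive could discard true hormone mimics. In jasmonate-deficient Arabidopsis, even the natural hormone JA-Ile essentially fails as a spray, while free jasmonic acid works poorly and methyl jasmonate reliably. Floral residues do not prove that a compound reached responsive anthers. Because rape may differ, first apply JA-Ile with the screen's exact formulation, dose and schedule. Interpret negatives only if it reproducibly restores seed set, and even then allow for unequal uptake. Otherwise, record them as inconclusive and change the delivery or readout.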